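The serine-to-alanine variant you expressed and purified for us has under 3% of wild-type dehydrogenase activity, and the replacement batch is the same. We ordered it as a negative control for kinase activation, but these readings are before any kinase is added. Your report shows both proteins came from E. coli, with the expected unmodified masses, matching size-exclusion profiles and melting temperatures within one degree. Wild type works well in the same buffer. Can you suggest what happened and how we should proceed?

The likeliest explanation is that alanine itself disables the enzyme, which may need the serine's polarity or hydrogen bonding for catalysis or for binding substrate or cofactor. A polar replacement may work better. Both proteins are unphosphorylated by mass, so lost phosphorylation cannot explain the difference. The matching size-exclusion profiles and melting temperatures argue against misfolding, and two identical batches make a preparation fault unlikely. Another batch would probably behave the same way.

This variant is unsuitable as your activation control, because an already inactive enzyme may fail to respond for unrelated reasons. It can still show whether the kinase phosphorylates other sites, by Phos-tag gel or mass spectrometry.

We suggest testing glutamine, asparagine and cysteine at small scale. Glutamine is larger than serine but polar, uncharged and not phosphorylated, and can preserve activity where alanine fails, though this is not assured at your site. Before adding kinase, choose the variant whose basal activity matches wild type within replicate variation. If none does, these mutants cannot isolate the role of phosphorylation. Threonine may preserve function, but the kinase may phosphorylate it.

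Meanwhile, check the serine's position in a ligand-bound structure or close homolog. Then titrate substrate and cofactor separately to 10 to 20 times their wild-type Km, using more mutant enzyme and a no-enzyme blank. Recovery at high concentrations points to weakened binding, while a persistently low rate suggests impaired catalysis. Trace activity could also come from a host dehydrogenase, which a mock purification would reveal.

For activation, compare wild type plus active kinase with reactions lacking ATP or containing kinase-dead enzyme, then check that phosphatase reverses the effect. Run the chosen variant alongside, with and without kinase.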